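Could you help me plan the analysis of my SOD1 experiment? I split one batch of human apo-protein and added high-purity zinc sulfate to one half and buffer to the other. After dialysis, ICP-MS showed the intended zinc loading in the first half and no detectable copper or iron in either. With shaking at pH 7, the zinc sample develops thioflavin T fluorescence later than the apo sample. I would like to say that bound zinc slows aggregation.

Go ahead with the direct comparison, and attribute a reproducible delay to zinc. Adding metals back becomes misleading mainly when copper meets free cysteines, because it can catalyze oxidation that metal analysis and activity assays miss. SOD1 has such cysteines, but you added only zinc, which is redox-inactive, and neither half contains detectable copper or iron. That source of damage is absent, so your claim does not need an extra round of thiol counting or restripping.

Match the protein concentration, buffer, bead and shaking conditions, and spread both samples across the same plate. Subtract the corresponding dye-and-buffer blanks. Define lag time by one rule for every well, such as the point where the steepest tangent meets the baseline. Record any well that never rises as having a lag longer than the run, and keep it in the analysis.

Repeat with independent preparations, since nucleation varies considerably, and confirm the aggregates by pelleting or electron microscopy. Report the delay with its uncertainty and the measured zinc occupancy. If it holds, write that zinc binding slows aggregation under these conditions.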